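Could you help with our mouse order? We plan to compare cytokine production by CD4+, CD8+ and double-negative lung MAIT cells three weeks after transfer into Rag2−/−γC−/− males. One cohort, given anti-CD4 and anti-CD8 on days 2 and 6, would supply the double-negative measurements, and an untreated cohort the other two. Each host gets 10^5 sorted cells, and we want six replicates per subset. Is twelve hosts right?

Your total assumes that a short depletion fixes the makeup of a population that goes on growing afterwards. Yet cells bearing an antibody's target can still be well represented once such a population has expanded.

You have added the untreated cohort to supply subsets that the treated mice will also contain. That doubles the order and confounds subset with treatment. It also means measuring two subsets alongside conventional T cells, which can rise from under 1% at sorting to about a tenth of T cells in two weeks. Their influence could pass for a difference between subsets.

The early antibody course removes those contaminants while leaving eventual MAIT frequency and the three-way split largely intact, for reasons nobody has established. So plan on six treated hosts, with all three subsets measured in each. Give 0.1 mg of each antibody intraperitoneally on days 2 and 6, then stop. Before placing the full order, run a small treated and untreated pilot to confirm clearance and check that one mouse yields enough of the rarest subset.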